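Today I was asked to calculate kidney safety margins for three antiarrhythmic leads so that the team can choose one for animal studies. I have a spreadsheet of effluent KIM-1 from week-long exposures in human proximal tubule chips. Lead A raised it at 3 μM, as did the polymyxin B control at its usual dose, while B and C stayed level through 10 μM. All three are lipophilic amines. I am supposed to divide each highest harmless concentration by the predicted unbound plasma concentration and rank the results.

The ranking depends on the numerators, and I do not have them yet. Entering 10 μM for B and C assumes that they would raise KIM-1 if they did damage. Neither polymyxin B nor lead A establishes that. The marker has to be expressed and shed, and it can stay quiet at ten times a concentration that kills cells. I could overstate a margin tenfold or more and promote the worst lead. Few such cases are known, so I need to look before assuming anything about B or C.

First, I will request another week of chips covering every dose of all three leads, vehicle and polymyxin B, with numbers chosen from our chip variability. Two-day monolayers would be cheaper, but they could inflate the margins too.

Second, and most important, I will count death. The stain is 2 μM calcein AM, 4 μM ethidium homodimer-1 and 50 μM Hoechst 33342, delivered at 5 μL/min for 20 minutes and left for 10 minutes at 37 °C. I will score at least three random regions in each tubule and take 100 × (nuclei − dead cells) / nuclei as percent viability. My sample size is the number of chips.

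Third, I need real concentrations, because these amines may bind plastic and build up in cells to different degrees. I will get LC–MS/MS of parents and metabolites in inlet medium, effluent and lysates, with cell-free chips to estimate device losses.

Fourth, I will sequence RNA from parallel chips and follow up altered pathways with functional assays, in case surviving cells are impaired.

Then I can divide. Each numerator will be the highest confirmed exposure below the first sign of injury on any readout, preferably across several donors. Extra death disqualifies a dose even when KIM-1 is level. These margins will guide our choice without establishing safety in people. For now, I am marking B and C "injury undetermined" and leaving the ranking blank.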